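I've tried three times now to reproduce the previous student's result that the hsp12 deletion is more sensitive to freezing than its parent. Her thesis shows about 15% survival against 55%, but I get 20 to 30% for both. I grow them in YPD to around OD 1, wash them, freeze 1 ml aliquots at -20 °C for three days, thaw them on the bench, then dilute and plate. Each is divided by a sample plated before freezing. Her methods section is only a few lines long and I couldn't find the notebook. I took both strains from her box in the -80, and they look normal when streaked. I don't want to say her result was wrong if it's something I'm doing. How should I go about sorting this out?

My best bet is a difference in growth phase. Hsp12 is scarce during exponential growth in YPD and strongly induced as glucose runs out or under stress, so at OD 1 your parent may have too little for the deletion to matter. Its low survival fits that.

1. Ask your supervisor or the student about culture age, pretreatment, freezing liquid, temperature and thawing. Her thesis figure legends may also help.
2. Check both strains by colony PCR for HSP12 and the deletion junction. Normal streaks cannot exclude a mix-up.
3. Compare both strains at OD 1 and after about 48 hours of growth, using three independent cultures each. Adjust them to the same density in the same liquid, and keep your present freezing method and prefreeze controls.
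4. If they still match, try cold adaptation at 4 °C overnight, then vary the freezing itself, comparing water with buffer and -20 with -80 °C.

Keep the tubes side by side in a freezer without automatic defrosting, and thaw them for a fixed time in a 30 °C bath. Small aliquots can supercool, so check that they all freeze.

If the parent improves and the deletion doesn't, you have probably found the missing condition. If verified strains match throughout, take the data to your supervisor as not reproduced under these conditions, which doesn't claim that she was wrong.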